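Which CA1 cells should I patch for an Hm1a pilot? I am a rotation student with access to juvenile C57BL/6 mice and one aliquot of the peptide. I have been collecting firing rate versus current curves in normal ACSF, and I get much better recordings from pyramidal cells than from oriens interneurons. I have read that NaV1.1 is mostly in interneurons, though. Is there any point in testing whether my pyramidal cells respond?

Yes, there is. Enrichment in interneurons does not make pyramidal cells insensitive. At 50 nM, expect both wild-type cell types to fire more often to a single synaptic shock, even with inhibition intact. Slowing inactivation can matter for just one spike.

The bigger issue is your protocol. Firing curves from long somatic steps can overlap before and after Hm1a, probably because injected current misses the amplification that synaptic input receives in dendrites.

Keep your blocker-free ACSF and sit near −60 mV, using 50 pA or less. Shock the Schaffer collaterals ten times at 1 Hz, adjusting until four to six shocks produce spikes. Then wash in the peptide and deliver the identical shocks. Your result is the probability after minus the probability before. Finish by finding the intensity that brings firing back to 50%, which in pyramidal cells may be about half the starting value.

Compare group averages with vehicle recordings of equal duration, because ten shocks cannot classify one cell. Watch the fiber volley and field EPSP slope for input changes, and avoid claiming that a response proves NaV1.1 is responsible.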